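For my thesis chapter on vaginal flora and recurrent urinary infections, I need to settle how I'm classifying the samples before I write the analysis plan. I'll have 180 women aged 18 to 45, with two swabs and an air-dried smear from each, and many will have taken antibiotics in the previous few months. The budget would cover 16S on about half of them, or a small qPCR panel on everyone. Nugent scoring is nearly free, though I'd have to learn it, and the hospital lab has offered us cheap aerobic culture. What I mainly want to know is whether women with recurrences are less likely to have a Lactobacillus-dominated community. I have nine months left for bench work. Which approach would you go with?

I'd run qPCR on all 180, with Nugent as a cross-check. Sequencing half sacrifices too much power, and aerobic culture misses much of the relevant flora.

1. Extract one swab with bead beating, and freeze the other at −80°C for later 16S.
2. Measure total 16S, L. crispatus, L. iners, L. gasseri and L. jensenii, piloting on twenty samples with standards and blanks.
3. Predefine dominance as summed lactobacilli above 50% of total copies, with L. crispatus dominance as a secondary outcome.
4. Score smears blind, with an experienced reader checking 20%. Don't let a score of 0–3 overrule the qPCR, since communities dominated by Enterococcus or Staphylococcus, both urinary pathogens, most often score low too.
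5. Record antibiotic dates and adjust for them, since treatment alone could produce your association. Ideally, sample at least four weeks after a course.

With equal groups, you can detect a difference of roughly 20 percentage points. Choose 16S only if identifying what replaces the lactobacilli becomes your priority.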